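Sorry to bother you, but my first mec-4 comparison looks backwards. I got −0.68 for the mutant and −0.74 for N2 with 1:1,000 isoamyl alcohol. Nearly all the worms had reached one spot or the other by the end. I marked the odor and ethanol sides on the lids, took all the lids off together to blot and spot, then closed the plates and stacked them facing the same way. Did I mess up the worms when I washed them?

Your washes were almost certainly fine. My best bet is that the odor and ethanol sides got reversed. Damaged worms tend to stay near the origin or scatter, giving an index near zero. Yours made a strong choice, and +0.74 would be normal for N2 at that dilution.

There are three places to look:

1. The lids may have turned relative to the bases. With all of them off together, one consistent movement could put every mark on the wrong side. If you still have the plates, compare the labels with any identifying marks on the bases.

2. The subtraction may be backwards. Check this first, since it only takes a minute. The index is (worms at odor − worms at ethanol) / total at the two spots, so work one plate by hand from your raw counts in case the spreadsheet columns were swapped.

3. The tubes may have been swapped or mislabeled. Make a fresh dilution and take a fresh ethanol aliquot for the repeat.

Unless it was the arithmetic, repeat with three plates per strain, marking the sides on the bottom and opening one plate at a time. Keep your washes the same. Washed mec-4 worms do clump for a while, which wouldn't flip the sign but could give N2 a head start. So add 100 to 200 worms at the origin, blot, and give both strains 15 minutes to disperse. Spot 1 µl of odor or ethanol and close the lid, then add 1 µl of 1 M sodium azide to each spot about 5 minutes later. Count at a fixed time, a little over two hours. Alternate which way the plates face, so that a temperature gradient can't pull them all the same way.

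Have a look 15 minutes after adding odor, when N2 should already be gathering on that side. Also include an N2 plate with ethanol on both spots. If that is strongly lopsided, move the assay away from windows and warm equipment. If it is even but N2 still avoids the odor, borrow another bottle of isoamyl alcohol.

Don't just flip the old signs unless you can confirm the mix-up, but expect both strains to come out strongly positive.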